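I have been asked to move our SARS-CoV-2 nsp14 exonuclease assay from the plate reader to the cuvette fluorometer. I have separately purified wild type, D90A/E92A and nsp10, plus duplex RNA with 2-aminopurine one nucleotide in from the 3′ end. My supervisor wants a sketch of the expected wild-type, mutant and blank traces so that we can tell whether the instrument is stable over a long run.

I can draw a quick plateau for wild type and a flat blank. I am tempted to draw the mutant flat too, but labs disagree, for unknown reasons, about whether it is dead. With nsp10 it might lag and then climb, which I could mistake for instrument drift. I will judge stability on RNA without enzyme and leave the mutant's line open until I have run a pilot.

I will use 10 µM RNA, 0.1 µM nsp14, 1 µM nsp10 and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm. My reporter needs two excisions, so I must record well past the wild-type plateau to outlast any lag.

I also need nsp10 alone and each nsp14 alone, at the concentrations used in the mixtures. A comparable rise from one protein would suggest contaminating RNase. A rise only on mixing would support intrinsic catalysis, though wild-type carryover would remain possible. After checking the same preparation on a gel, I will record activity as detected or not detected, with my conditions and detection limit.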